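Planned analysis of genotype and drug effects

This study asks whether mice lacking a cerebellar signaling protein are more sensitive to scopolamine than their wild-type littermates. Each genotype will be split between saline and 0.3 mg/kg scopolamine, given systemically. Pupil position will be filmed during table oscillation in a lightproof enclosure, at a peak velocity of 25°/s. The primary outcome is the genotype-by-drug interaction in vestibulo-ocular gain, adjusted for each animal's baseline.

A hasty result could mistake tracking errors from oversized pupils for a change in the reflex. Routine pilocarpine is unlikely to prevent this, because it works through the very receptors scopolamine blocks. Raising its dose or substituting carbachol leaves that competition in place.

We will therefore also suppress the adrenergic dilator, supplementing pilocarpine with brimonidine 0.2%/timolol 0.5%. All four groups will get both drops, at baseline and at test, so that effects of the drops cannot pass for effects of scopolamine.

Comparative pupil measurements are lacking, and dosing is unvalidated. A pilot in darkness will seek the lowest effective dose in scopolamine-treated mice of both genotypes. It will begin with 1–2 μL of brimonidine/timolol at injection, a similar volume of 1–2% pilocarpine at minute 5, and recording from about minute 20, with excess fluid wicked off. Saline mice given pilocarpine alone or the combination will provide a check for sedation.

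Calibration will account for pupil diameter, and recording times will be matched. Low gains with sound tracking will be retained, since scopolamine can itself roughly halve the reflex.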